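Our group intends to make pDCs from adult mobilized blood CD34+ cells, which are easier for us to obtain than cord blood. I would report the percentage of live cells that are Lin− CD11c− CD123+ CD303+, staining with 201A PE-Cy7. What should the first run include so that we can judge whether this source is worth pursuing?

Include a blocking comparison. In cord blood cultures, nonspecific CD303 staining of CD123-intermediate cells inflates that gate; whether adult cultures share this is an open question.

Test no block, your normal block, human IgG, TruStain FcX, and both together (2.5 µL each in 50 µL total, 15 minutes at room temperature, then stain without washing). Inspect each CD123 population separately. If intermediate staining persists, try IgG plus monocyte blocker and check sorted cells for CLEC4C mRNA. If it fades while CD123-high cells stay bright, keep that block and count the faded cells as CD303-negative.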